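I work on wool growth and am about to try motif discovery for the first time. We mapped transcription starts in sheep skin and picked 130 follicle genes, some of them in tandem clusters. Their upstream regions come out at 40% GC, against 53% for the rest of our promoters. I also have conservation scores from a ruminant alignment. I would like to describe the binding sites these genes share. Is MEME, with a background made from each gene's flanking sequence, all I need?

You need two backgrounds, and that is the most important part of this plan. Your promoters are unusually AT-rich, and a model of their flanks will probably be so too. It can write off a true AT-rich binding site as ordinary sequence, even one occurring about one and a half times as often as chance predicts.

1. Thin out recent copies in those tandem clusters so that shared ancestry does not pass for a motif. Begin with 200 bases upstream and move to 500 later.
2. Make your flanking model from a few kilobases around each start, and make another from every sheep promoter. Give MEME each in turn with the other options fixed. Try Weeder too, which enumerates words. Put everything on one list without requiring the runs to agree, because each has blind spots.
3. Mask your top motif and go around again, blanking the same amount of control sequence. This clears away lookalikes, though you still need both models.
4. Map sites for your list and for database matrices. Ease each threshold only while you gain matches near the start and few elsewhere.
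5. Now account for base content. Generate 10,000 shuffled sets that keep dinucleotide counts. Divide your site total by their mean to get enrichment, and take the fraction that tie or beat your total as p.
6. Count k sites beside the start and m in the same length directly upstream. Apply a one-sided binomial test, with k + m trials and probability 0.5.
7. Feed your ruminant scores into a one-sided rank-sum test of site bases versus other promoter bases. Correct steps 5 to 7 for the number of motifs.

Trust most the motifs that survive all three checks, but graph where the others fall, since a slim peak or a GC slope can mislead step 6. Until checked, a hit unique to the all-promoter run may reflect composition alone. The evidence for this approach is limited to one gene family, so use any established follicle motifs to see how well it works on yours.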